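Seeing the right fate markers at the centre and rim of a stem cell colony, you might assume that it has taken the right shape. Yet colonies that fill their small adhesive islands before neural induction mostly become domes instead of sending up a protrusion, possibly because crowding upsets their mechanics. They usually stain correctly anyway.

A blot can be equally reassuring. In cells with faulty mitochondrial ribosomes, the subunit commonly used to represent respiratory complex IV can stay abundant, perhaps because it is long-lived, while the enzyme's activity falls. In both cases, the sign asks less of the cells than the outcome does.

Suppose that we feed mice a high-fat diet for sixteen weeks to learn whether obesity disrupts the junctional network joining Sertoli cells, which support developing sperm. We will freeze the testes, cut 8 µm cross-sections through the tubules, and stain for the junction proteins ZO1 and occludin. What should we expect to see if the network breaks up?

Here an address is standing in for a structure, and proteins can reach the right address without joining up. Staining at the tubule's base, like the fate markers or the surviving subunit, could therefore look normal, and the diet would be wrongly cleared.

The reason in this case is geometric. The junctions form a mesh parallel to the tubule wall, and a slice through it shows dots and arcs whether it is whole or torn. So although the blot needs another marker, the testis, like the colony, needs another viewing angle.

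ZO1 and occludin can overlap basally even in a fragmented network, so sections cannot establish that its gross organization is intact. Tease out fresh tubules, stain them whole for ZO1, and project confocal stacks through the near wall alone. Look for connected outlines or scattered fragments, alongside controls that must show a connected mesh.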